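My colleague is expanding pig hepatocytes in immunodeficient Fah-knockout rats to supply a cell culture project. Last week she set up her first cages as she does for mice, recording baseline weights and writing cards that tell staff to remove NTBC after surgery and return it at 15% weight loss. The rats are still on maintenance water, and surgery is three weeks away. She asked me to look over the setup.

The cards need replacing. These rats can suffer severe liver damage before losing much weight, whichever species supplies the graft. Write dated bottle changes instead: 0.2 mg/L NTBC for seven days, then 5 mg/L for four, repeating from one week before surgery. Recovery periods remain essential at this reduced dose, and nine-day injury phases can kill about half the animals. Weight loss or illness should only bring rescue forward. Support for these timings is slim and concerns human grafts, so first check survival and liver enzymes over repeated cycles in ungrafted rats.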